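A parasitologist might reasonably assume that if attaching a protein fragment to the DNA-binding protein TetR lights up a gene, the fragment is an activator. In a rodent malaria parasite, though, TetR can light it up alone, for reasons unknown.

A yeast biologist might similarly read meaning into spots of the protein α-synuclein in cells with faulty lipid synthesis. Yet an innocuous protein sent to the same membrane also forms spots. Both researchers risk mistaking the consequences of getting something into position for its special properties.

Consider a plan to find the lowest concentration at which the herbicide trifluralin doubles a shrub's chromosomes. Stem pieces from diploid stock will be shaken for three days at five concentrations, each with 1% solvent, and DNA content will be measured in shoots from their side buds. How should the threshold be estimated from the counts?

Every concentration comes with the same delivery. The shaken bath, like TetR or the trip to the membrane, could supply a signal of its own. A curve forced through zero would then make inactive concentrations look active, and set the threshold too low.

In at least one shrub, shaking with solvent alone can yield wholly or partly doubled shoots, even from supposedly stable side buds. The analysis therefore needs a sixth group, equally large and identically handled, without herbicide. Measure its DNA content as well as its survival, aiming for about 60 shoots. Then report the lowest concentration whose yield convincingly exceeds that baseline.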